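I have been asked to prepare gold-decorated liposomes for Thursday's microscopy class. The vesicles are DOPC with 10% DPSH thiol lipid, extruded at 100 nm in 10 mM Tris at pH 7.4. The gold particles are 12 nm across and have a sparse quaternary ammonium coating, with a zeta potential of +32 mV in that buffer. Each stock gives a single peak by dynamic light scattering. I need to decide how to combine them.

Is there anything to keep these two apart? Mixing fails with citrate gold because the phosphate on DPSH makes vesicles negative, and two negative surfaces in low salt rarely touch. That is when I would make the liposomes positive first. My gold reads +32 mV, however, so these membranes will attract it as they are. I will stir the existing liposomes into the colloid at room temperature, try a few ratios, and keep the highest loading that stays dispersed. Then I will compare its size distribution with those of both stocks.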